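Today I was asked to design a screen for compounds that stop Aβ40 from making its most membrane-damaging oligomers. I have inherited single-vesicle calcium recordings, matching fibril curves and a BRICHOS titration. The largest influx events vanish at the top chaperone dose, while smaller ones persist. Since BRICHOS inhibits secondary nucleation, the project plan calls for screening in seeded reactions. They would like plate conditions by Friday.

A seeded screen only makes sense if seeded reactions produce our target, and the titration cannot tell me that. Covering fibril surfaces should spare primary production, so complete disappearance makes me suspect neutralisation. If the large events come from primary nucleation, seeding would bypass the very step we want to inhibit.

I will first count large and small events separately and plot each against fibril mass. A substantial rise ahead of the fibrils would suggest a primary product. Next I will add about 2% seeds, check that the lag collapses, and see which population dominates. I also need a chemically unrelated secondary-nucleation inhibitor, with each reaction sampled at its own half-time. Finally, adding BRICHOS to preformed aggregates will show whether it silences existing oligomers.

If the large events come early, dwindle with seeding and survive the second inhibitor, I will screen unseeded reactions during the lag. If they follow fibrils, dominate with seeds and decline with that inhibitor, seeded plates are justified. I cannot borrow the answer from Aβ42, so the conditions stay provisional until these tests agree.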